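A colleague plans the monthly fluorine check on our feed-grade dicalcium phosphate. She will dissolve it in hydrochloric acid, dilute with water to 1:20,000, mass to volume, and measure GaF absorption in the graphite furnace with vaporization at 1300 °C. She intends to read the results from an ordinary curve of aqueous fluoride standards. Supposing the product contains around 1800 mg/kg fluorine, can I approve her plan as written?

The figure that matters is the 1:20,000 dilution. One gram ends up in the equivalent of 20 litres, leaving fluoride at a measurable 0.09 mg/L while calcium and phosphorus each fall to around 10 mg/L. Very little acid reaches the furnace either.

Calcium phosphate deserves a second look because both components can disturb GaF readings, especially with excess heat. In simple solutions at 0.1 mg/L fluoride, 200 mg/L calcium lowers recovery by about a fifth at 1600 °C, though hardly at all at 1300 °C. Phosphate at 400 mg/L phosphorus reads high at both temperatures and worse at the hotter one. Hydrochloric acid at 0.5–1.5 M suppresses the response even at 1300 °C, which is one reason standard addition is useful for feed extracts.

She is already using the cooler setting, however, and her material contains enough fluorine to let her dilute far below those loads. Standard addition would be unnecessary work. Approve the aqueous calibration, and have her multiply the blank-corrected concentration in mg/L by 20,000 to report mg/kg.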